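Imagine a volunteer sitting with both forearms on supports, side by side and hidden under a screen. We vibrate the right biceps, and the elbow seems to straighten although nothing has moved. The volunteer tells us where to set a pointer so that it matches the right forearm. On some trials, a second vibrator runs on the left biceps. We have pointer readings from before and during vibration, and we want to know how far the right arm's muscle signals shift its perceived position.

You might pool those trials, since the left arm gives no answer. But with parallel forearms, vibrating it too removes about a fifth of the illusion, some 2–3°. The brain probably draws on the difference between the two arms' spindle signals, and a pointer does nothing to prevent that.

What helps most is posture. Turn the left forearm outward by about 90°, keeping its elevation, and its influence largely disappears.

To demonstrate this, run both postures with the left vibrator on and off, at least three times each in random order. Begin every trial by having both arms' flexors contract at the test angle for three seconds at 30–50% effort. Take a baseline, vibrate for 30 seconds at 70–80 Hz and about 1 mm, and take another reading with vibration running. Then rest until the baseline returns.

With angles measured above horizontal, the illusion is baseline minus vibrated reading. Subtract each person's two-arm illusion from their one-arm illusion, and test whether that difference is larger with parallel forearms. Do measure it yourselves, because my figures rest on limited evidence from young men's right arms.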